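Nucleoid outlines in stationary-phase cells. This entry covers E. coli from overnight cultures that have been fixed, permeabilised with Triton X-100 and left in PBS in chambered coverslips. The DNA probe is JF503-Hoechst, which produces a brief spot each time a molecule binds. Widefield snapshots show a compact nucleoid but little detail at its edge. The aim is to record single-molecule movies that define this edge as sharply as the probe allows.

1. Replace the PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 last. Although binding supplies the blinking, this recipe yields more photons, so expect roughly a third less localisation error.
2. Add 400–800 pM probe, keeping spots separate. Omit oxygen scavengers, which are unnecessary.
3. Keep the MEA despite its reputation for darkening dyes, because binding events last about as long as in PBS.
4. Confirm the gain on the same cells at identical settings, comparing photons per frame before merging localisations.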